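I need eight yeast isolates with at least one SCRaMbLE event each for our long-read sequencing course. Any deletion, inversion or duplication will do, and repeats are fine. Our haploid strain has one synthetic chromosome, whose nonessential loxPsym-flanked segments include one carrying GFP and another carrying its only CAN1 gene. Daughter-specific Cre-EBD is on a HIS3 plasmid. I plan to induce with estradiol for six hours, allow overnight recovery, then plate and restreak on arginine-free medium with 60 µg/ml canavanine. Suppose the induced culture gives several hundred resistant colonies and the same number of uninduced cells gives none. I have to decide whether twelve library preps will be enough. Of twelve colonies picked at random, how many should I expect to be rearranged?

The selection asks for loss of Can1 function, and the only copy of CAN1 sits in a dispensable segment between loxPsym sites. Deleting that segment is itself a qualifying event. Since repeats are acceptable, I only need to know how often a resistant colony arises by some other route.

The obvious route is a spontaneous can1 mutation. However, equal numbers of cells gave several hundred colonies with induction and none without. A zero count is compatible with a true background of up to about three colonies, or roughly one percent of the induced yield. An early mutant could have expanded in the induced flask alone, but such a large jackpot is unlikely, and estradiol should not appreciably raise point mutation rates.

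Losing the whole synthetic chromosome would kill a haploid, so that cannot supply false positives. Leftover permease could kill some new deletants on canavanine, but overnight growth helps dilute it, and this lag would reduce yield without making the survivors less likely to be rearranged. Likewise, daughter-specific Cre expression limits how many cells recombine, while selection removes those that did not.

An excised CAN1 circle could linger or reinsert, but cells still expressing it should remain sensitive. Sensitive cells carried along with a colony should disappear on restreaking, and the medium correctly omits arginine, which would compete for uptake. GFP lies on a separate segment, so a green colony can still qualify, and screening for its loss would discard useful isolates. Selection may return the same simple deletion repeatedly, which the course permits and long reads should readily detect.

I expect all twelve colonies to be rearranged, with an occasional batch giving eleven, so twelve preps are enough. I would go ahead as planned, taking one well-separated colony from each selective restreak. This remains a forecast until the reads arrive, but I am very confident of getting at least eight, even if a library or two fails.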